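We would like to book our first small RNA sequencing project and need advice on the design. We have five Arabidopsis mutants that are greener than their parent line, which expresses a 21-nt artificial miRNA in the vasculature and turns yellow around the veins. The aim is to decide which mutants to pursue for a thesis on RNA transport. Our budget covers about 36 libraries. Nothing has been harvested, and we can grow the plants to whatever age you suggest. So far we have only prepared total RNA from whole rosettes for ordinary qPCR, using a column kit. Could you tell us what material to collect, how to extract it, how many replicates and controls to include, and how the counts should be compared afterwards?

I would sequence vasculature and surrounding tissue separately, because whole rosettes can hide a transport defect. Six genotypes (five mutants and the parent), two tissues and three biological replicates make 36 libraries. First check the artificial miRNA by stem-loop qPCR, but don't drop mutants on abundance alone, since some transport mutants also have less. Those with low levels but a parental ratio between tissues probably have production defects, and dropping them frees libraries for a fourth replicate and a nontransgenic control.

Grow backcrossed lines, if available, in randomised trays for about four weeks, harvesting before bolting at one time of day. Pool matched leaves from about ten plants per replicate. Separate vasculature and lower epidermis with the tape-based Meselect method, practising first and checking purity by qPCR for SUC2 and ATML1. If separation proves unreliable, dissect midveins and intervening blade, accepting some minor vein contamination.

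Your column kit may discard small RNAs, so use TRIzol with glycogen carrier. Aim for at least 100 ng of intact RNA, confirming the facility's requirement. Request one library batch, randomised adapter ends and about 10 million reads each.

Trim adapters, map to the genome plus transgene, and normalise to endogenous miRNAs. In DESeq2, test the genotype by tissue interaction, which asks whether the ratio between tissues differs from the parent's. Pursue mutants with a lower epidermis/vasculature ratio of artificial miRNA, even if vascular levels are reduced. Normal levels in both tissues suggest defective silencing activity instead. Phloem delivery can partly mask cell-to-cell defects in vein reporters, so consider crossing borderline candidates to an epidermal (ATML1) reporter, where bleaching requires movement into the mesophyll.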